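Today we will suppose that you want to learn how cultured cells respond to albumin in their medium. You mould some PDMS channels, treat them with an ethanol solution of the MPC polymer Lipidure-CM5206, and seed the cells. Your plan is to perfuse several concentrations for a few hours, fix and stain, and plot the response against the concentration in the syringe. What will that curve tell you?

The word that would stop a surface chemist is ethanol. PDMS coated from that solvent alone can go on adsorbing albumin, just as uncoated PDMS does. Your horizontal axis could then overstate what the cells received.

So change the solvent. Mix one volume of absolute ethanol with nine of chloroform, and dissolve the same polymer at 0.5 wt%. Less albumin stays on the walls. Perhaps swelling traps polymer chains in the PDMS, but that is conjecture, and you can use the recipe without it.

Handle chloroform in a fume hood, because it is toxic, and rehearse a short contact on a spare chip, looking for warping or lifted bonds. Once the device is completely dry, autoclave it for 20 minutes at 120 °C. The blocking even survives several rounds of fixation, ethanol washing and heat sterilisation, although you should watch the cells for signs of leftover fixative.

Only surfaces carrying the polymer benefit. A collagen-coated glass floor, for instance, still takes up Wnt3a. For our curve, then, we will coat from ethanol/chloroform and verify each dose at the outlet.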